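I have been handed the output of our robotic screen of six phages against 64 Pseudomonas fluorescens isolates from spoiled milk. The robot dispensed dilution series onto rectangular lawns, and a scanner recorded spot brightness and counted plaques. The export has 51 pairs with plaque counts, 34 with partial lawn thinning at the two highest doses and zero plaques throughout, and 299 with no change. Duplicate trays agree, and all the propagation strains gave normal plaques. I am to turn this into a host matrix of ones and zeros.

The 34 pairs with thinning but no plaques stand out, because they are the scanner's version of an opaque spot. Thinning could come from lysis from without, abortive infection, depolymerases or bacteriocins. It could also come from a phage that makes progeny but spreads too slowly to form a plaque before the lawn matures. Coding by plaque count could therefore lose hosts, while coding by brightness would add false ones. Matching trays and good controls cannot separate these explanations.

I need to find out whether the phage multiplies in each pair.

1. I will check the images and label every pair as plaques, zone only or no effect. Only countable plaques get an efficiency of plating.

2. For each zone-only pair, I will infect exponential-phase broth at about 0.1 phage per cell and measure the starting titre. That low dose limits lysis from without and lets progeny show above the input.

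3. I will shake the cultures for 24 hours at 25 °C, which suits these isolates. My controls will be phage in cell-free medium, phage with its propagation strain, and each isolate alone to reveal resident phages.

4. I will remove the cells and titrate on the propagation strain, since plaques can form there.

5. I will calculate log10(final titre / starting titre) from at least two independent experiments, each in duplicate. A rise counts if it is reproducible and exceeds both titration error and any cell-free change. I will repeat borderline pairs.

6. Positive pairs will get a one, annotated "amplified in broth without forming plaques". The others will read "no amplification detected under these conditions".

I expect only a minority to amplify, but the evidence is too narrow to predict a rate for dairy isolates. Until I have the titres, those 34 cells will say "undetermined".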